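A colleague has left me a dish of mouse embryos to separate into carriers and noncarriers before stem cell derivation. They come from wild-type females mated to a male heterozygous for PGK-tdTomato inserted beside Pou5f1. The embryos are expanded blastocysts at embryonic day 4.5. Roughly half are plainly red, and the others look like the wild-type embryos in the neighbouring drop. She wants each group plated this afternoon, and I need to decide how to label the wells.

A knocked-in PGK reporter can stay dim until the embryo strongly transcribes its host gene, around the 8-cell stage for Pou5f1 and the blastocyst stage for Sox2. Darkness would therefore mislead me if I were scoring before or during that rise. These are late blastocysts with a Pou5f1 insertion, so onset is well behind them. The expected visible fraction is 0.5 transmission times nearly complete detection, which matches the dish. I will label the red embryos as carriers and the dark ones as noncarriers, and plate them today.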